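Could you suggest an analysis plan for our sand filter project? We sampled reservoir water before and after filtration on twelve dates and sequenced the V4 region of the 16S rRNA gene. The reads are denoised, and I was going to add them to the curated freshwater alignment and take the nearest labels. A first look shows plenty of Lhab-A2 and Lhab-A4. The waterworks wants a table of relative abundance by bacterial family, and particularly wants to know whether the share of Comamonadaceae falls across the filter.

Your reads are copies of one short stretch of a slowly changing gene. Close relatives differ at very few positions in that stretch, while more distant groups usually differ at many more. A placement program lines each read up with references and uses those differences to find its neighbours.

Among closely related genera, a few misaligned reference bases can rival the real signal, and the labels themselves can mislead. Lhab-A2, for instance, appears to contain both *Limnohabitans* and relatives of *Polaromonas*. Separating them would call for realigning references and reads together, with every neighbouring genus included, and comparing trees at different sequence lengths.

Your table, however, is by family. Both parts of Lhab-A2 belong to Comamonadaceae, as does Lhab-A4, so moving reads among them leaves your total unchanged. Go ahead as you intended.

1. Remove chimeras and any chloroplast or mitochondrial sequences, and inspect your blanks for contaminants.
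2. Add the remaining variants to the curated alignment as it stands, and take the family of each supported placement. Use a general 16S database for organisms outside the freshwater collection, keeping family names consistent between the two.
3. Keep variants without a confident family in an unclassified category.
4. For each sample, sum the reads in each family and divide by the total retained bacterial reads.
5. For each date, subtract the Comamonadaceae share before filtration from the share afterwards. Plot the twelve differences in time order and report their mean with a confidence interval, allowing for correlation if successive dates resemble one another.
6. Record the database versions, since family names and boundaries vary between taxonomies.

Describe the outcome as a change in the relative abundance of Comamonadaceae. To say how many cells the filter removes, you would also need absolute counts.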